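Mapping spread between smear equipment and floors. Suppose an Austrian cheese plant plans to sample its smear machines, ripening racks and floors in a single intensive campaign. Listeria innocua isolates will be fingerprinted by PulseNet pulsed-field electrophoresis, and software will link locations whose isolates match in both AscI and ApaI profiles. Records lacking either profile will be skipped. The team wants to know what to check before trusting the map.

Check which records the software skips. Certain Austrian dairy strains give good AscI patterns but no usable ApaI pattern. They include abundant types that recur for years, so a plant's main resident can vanish from the map along with all its links.

Is such a failure bad luck at the bench, or something about the strain? The best guess is the strain, since the failure follows the AscI type. Test this as follows.

1. Tabulate ApaI failures by AscI type and by run.
2. Prepare fresh, well-washed plugs of a few affected isolates and of a control that ApaI is known to cut.
3. Digest separate slices with each enzyme, for example with 50 U for 4 h, at 37 °C for AscI and 30 °C for ApaI.
4. If the control fails, correct the procedure and repeat. If everything cuts, use both enzymes with fresh plugs.

If only the affected isolates fail ApaI again, try an AscI-based map first, labelling them "ApaI non-typeable". Unrelated types can share that label, so link locations only where the AscI patterns are indistinguishable.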